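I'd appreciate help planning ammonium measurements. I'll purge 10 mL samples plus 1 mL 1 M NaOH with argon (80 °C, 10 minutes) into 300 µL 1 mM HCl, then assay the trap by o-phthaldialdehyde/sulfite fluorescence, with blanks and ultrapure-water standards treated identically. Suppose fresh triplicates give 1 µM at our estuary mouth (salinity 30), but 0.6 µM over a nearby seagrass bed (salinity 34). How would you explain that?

Purging transfers ammonia as a gas, leaving salts and metals behind, so samples and standards all fluoresce in the same dilute acid matrix. Salinity can therefore act only on release. Seawater magnesium precipitates as hydroxide and consumes roughly all of your 1 mmol of NaOH, leaving a little spare at salinity 30 and none at 34. However, the precipitate itself keeps the sample alkaline, and ammonium's pKa falls to about 7.8 at 80 °C. Roughly three-quarters or more should still be free ammonia, replenished as it is stripped. Recovery could be somewhat lower in the saltier sample, but that is unlikely to create a 40% gap, and using 2 M NaOH would remove the difference.

The seagrass water most likely does contain less ammonium. It holds only about 3% freshwater, against roughly 14% at the mouth, so dilution of estuarine ammonium by cleaner seawater could explain the drop. Uptake by seagrass and epiphytes may contribute. To separate these, sample along the salinity gradient and see whether the bed falls below the mixing line.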